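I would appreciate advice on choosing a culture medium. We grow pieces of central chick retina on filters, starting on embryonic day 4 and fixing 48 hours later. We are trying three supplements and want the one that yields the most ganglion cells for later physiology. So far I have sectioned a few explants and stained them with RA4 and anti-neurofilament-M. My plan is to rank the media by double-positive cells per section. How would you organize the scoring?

Base the ranking on Islet1-positive cells that lack Prox1. Your two current markers are both expressed temporarily by precursors of every retinal neuron type, so requiring both adds little specificity. A supplement that merely promotes neurogenesis could win. RA4 also misses most ganglion cell bodies by day 6. Nor can morphology settle identity, as amacrine and horizontal precursors migrate to the vitreal side too.

Start with donors of one Hamburger–Hamilton stage and take tissue from the same spot, 50–600 µm from the optic nerve head, because central retina matures first. Prepare 10 µm sections and use mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000) and DAPI. Count throughout the explant's depth in thin confocal slices, leaving out the Prox1-positive horizontal cells, and normalize to section length.

Your cultures reach the equivalent of day 6, so add choline acetyltransferase staining and discard positive cells, or confirm the ranking with Brn3a. Otherwise, newly differentiated cholinergic amacrine cells will qualify, particularly in a medium that speeds maturation. This also applies if you substitute mouse anti-Hu C/D (1:100) for Islet1. Whichever you choose, keep it for all three media, as they detect migrating cells differently.

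For each medium, check that the marker is absent from AP2α-positive cells and that Islet1 and Hu C/D mostly label the same population. These controls will not reveal cholinergic cells. Where both primaries are mouse antibodies, develop Islet1 first at about 1:5,000 with tyramide, then apply the other conventionally. Include a slide showing that your regular secondary fails to detect the diluted Islet1.

Avoid extending the culture, because both markers lose specificity from day 7. Older explants need a validated alternative such as Brn3a, although it may miss some ganglion cells. The evidence is mainly qualitative and explants may keep a different schedule, so try Brn3a alongside your first batch and treat yields as approximate.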